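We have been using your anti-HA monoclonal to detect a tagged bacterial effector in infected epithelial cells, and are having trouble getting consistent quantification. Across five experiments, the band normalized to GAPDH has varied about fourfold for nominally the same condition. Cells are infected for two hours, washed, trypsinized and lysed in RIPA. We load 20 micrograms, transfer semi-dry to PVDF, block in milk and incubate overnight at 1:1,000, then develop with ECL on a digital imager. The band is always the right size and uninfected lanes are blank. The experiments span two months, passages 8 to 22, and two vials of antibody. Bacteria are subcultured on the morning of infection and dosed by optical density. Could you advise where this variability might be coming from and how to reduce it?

The likeliest source is the infection itself. Equal optical density does not ensure equal secretion activity, and host confluence and passage affect delivery. Fix the subculture dilution, time and harvest density, seed identically within a window of about five passages, and calculate the dose from a counted spare well. Spinning bacteria on at 500 g for five minutes synchronizes contact, and plating the inoculum confirms the dose.

Next is effector inside attached or internalized bacteria, which survive trypsinization and can be lysed by RIPA. Instead, lyse in 0.1% Triton X-100 with protease inhibitors for ten minutes on ice, spin at 16,000 g for 15 minutes and load the supernatant. Include a secretion-defective strain and probe for a bacterial cytoplasmic protein such as RpoA.

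The blot may also contribute, since GAPDH is often saturated at 20 micrograms and semi-dry transfer can be uneven. Normalize to a total protein stain and use fresh antibody dilutions.

To distinguish these, run your five remaining lysates on one gel beside a twofold dilution series, duplicating the blot to compare antibody vials. If the spread collapses, detection was responsible. If it persists and tracks the bacterial marker, suspect carryover; otherwise, suspect the infection. Should the vials differ, please send us the lot numbers and images.

Some daily variation will remain, so express results relative to a reference infection included in every experiment.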